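A valid cell barcode on a nanopore read seems to tie a mutation to one nucleus. Yet accepting all well-supported molecules can yield far too many mutant nuclei, possibly through barcode errors and molecules spliced together during amplification. Cell lineages that should lack the mutation help to expose the excess.

In crystallographic screening, a compound is judged bound when one crystal's density differs from the average. Mobile protein loops produce such differences too, and crystals soaked in solvent alone reveal them. Both methods need a measure of how often uneventful material triggers a call.

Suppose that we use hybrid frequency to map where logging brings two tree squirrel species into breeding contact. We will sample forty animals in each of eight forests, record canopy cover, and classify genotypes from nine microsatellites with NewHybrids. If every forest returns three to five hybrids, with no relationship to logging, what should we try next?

These counts are small remainders from many classifications, with no blank for comparison. A steady error rate would produce such a scattering everywhere. Pure squirrels stand where the normal nuclei and empty crystals did, while matching allele lengths, probably from repeated mutation, supply the false signal. We might wrongly report interbreeding throughout the region, whatever the habitat.

With a panel this size, NewHybrids can call about a tenth of pure individuals hybrids, which could explain every count. Establish that hybrids exist before adding forests.

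1. Obtain pure references of both species, near and far from the overlap.
2. Simulate parentals, F1s, F2s and backcrosses, and analyse them with the survey's settings.
3. Multiply the parental false-call rate by 320. A total within that expectation's uncertainty does not establish hybridisation.
4. Run Structure at K = 2, and repeat analyses on subsets and without references. Leave inconsistent calls unresolved.
5. Type suspects and references at thousands of SNPs, and map only confirmed hybrids.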